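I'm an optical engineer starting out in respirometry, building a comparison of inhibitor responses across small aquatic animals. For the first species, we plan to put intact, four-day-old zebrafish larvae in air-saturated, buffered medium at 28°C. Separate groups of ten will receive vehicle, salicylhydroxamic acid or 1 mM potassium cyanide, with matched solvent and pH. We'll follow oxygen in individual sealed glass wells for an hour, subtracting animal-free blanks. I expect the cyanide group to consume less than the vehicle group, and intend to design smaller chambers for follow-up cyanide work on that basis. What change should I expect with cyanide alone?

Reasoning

Cyanide blocks cytochrome c oxidase, so consumption should fall unless the larvae bypass the block or escape the dose. Some aquatic invertebrates have an alternative oxidase, the target of salicylhydroxamic acid, but zebrafish lack it. Near neutral pH, cyanide is mostly uncharged HCN, which readily crosses a small larva's skin. Sealed glass limits its escape, and matched pH removes the alkalinity of the potassium salt as a confounder.

Could a larva clear its own well? It can convert some cyanide to thiocyanate, but even 100 microliters at 1 mM holds 100 nanomoles, far more than I would expect such a small animal to detoxify in an hour. Early embryos tolerate cyanide comparatively well, but surviving exposure does not mean maintaining respiration. Initial agitation should be brief, and microbes carried on the animal, which the blanks miss, should contribute little over this interval.

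The vehicle larvae will also draw down their oxygen. That same volume holds about 24 nanomoles, against consumption of several nanomoles per hour, so very small wells could flatten the control trace late in the run. That would narrow the difference without reversing it.

I therefore expect, with high confidence, that cyanide alone will lower oxygen consumption. The size is less certain, but I anticipate a fall of well over half once it penetrates, leaving a small residual rate, and some larvae may die during the hour. I would run the comparison as planned and size the smaller chambers from the residual slope it measures.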